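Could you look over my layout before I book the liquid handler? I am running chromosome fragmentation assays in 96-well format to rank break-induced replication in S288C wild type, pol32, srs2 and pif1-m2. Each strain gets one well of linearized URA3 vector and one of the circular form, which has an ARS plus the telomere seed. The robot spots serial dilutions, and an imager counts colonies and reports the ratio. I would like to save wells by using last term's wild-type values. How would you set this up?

Change the DNA in your control wells to a URA3 CEN/ARS plasmid without telomeric sequence. Your present circle may work in wild type, pol32 and srs2 yet give nothing in pif1-m2, possibly because the seed interferes with plasmid establishment. The imager would then divide by zero, or by a depressed count that pushes the mutant up your ranking.

Keep the wild-type wells. The replacement may transform better and lower every ratio, which makes last term's values incomparable.

Pilot the dilutions first. Then split each competent preparation between equal amounts of linear vector and seed-free plasmid, such as 100 ng each. Have the software divide each count by the fraction of the transformation spotted, then divide the linear result by the control result. Review raw control counts before accepting ratios, and run at least three independent experiments.

This failure is documented for only one vector in S288C, and the cause is unproven. Check your old circle in the pilot, spreading its whole pif1-m2 transformation undiluted on a full plate, since a small spot could miss rare colonies.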